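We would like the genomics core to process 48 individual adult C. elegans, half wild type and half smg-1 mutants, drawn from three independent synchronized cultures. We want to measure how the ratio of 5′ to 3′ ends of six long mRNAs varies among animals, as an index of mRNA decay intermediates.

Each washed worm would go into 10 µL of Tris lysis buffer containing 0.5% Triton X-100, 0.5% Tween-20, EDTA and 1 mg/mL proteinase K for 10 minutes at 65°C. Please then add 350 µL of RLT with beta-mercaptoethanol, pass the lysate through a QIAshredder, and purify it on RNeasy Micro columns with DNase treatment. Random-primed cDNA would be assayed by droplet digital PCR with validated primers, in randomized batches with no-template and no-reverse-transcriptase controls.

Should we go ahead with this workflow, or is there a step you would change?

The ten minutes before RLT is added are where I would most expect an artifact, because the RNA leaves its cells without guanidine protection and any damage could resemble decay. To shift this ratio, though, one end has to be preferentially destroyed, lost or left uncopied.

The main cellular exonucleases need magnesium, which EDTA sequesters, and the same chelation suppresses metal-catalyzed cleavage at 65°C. But what stops the nucleases that need no metal? Triton and Tween release them without unfolding them, and proteinase K takes time to destroy them. As the worm warms and gradually opens, its RNA could be exposed to active enzymes for minutes. Random priming tolerates an occasional nick, but heavier cutting can break amplicons or leave terminal pieces too short for the column, and the two ends need not suffer equally. If worms open at different rates, that damage would look like variation in decay among animals. Neither your negative controls nor a normal yield would reveal it.

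I cannot say how large the effect would be, but it is an avoidable risk to the very quantity you want. I would drop the 65°C digestion and break the cuticle mechanically, putting each washed worm directly into 350 µL of RLT with beta-mercaptoethanol and bead-milling immediately. Then continue with the columns and DNase as planned. Before committing the 48, check yield and integrity on a few pools of spare worms milled this way, since one worm gives too little for routine electrophoresis.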